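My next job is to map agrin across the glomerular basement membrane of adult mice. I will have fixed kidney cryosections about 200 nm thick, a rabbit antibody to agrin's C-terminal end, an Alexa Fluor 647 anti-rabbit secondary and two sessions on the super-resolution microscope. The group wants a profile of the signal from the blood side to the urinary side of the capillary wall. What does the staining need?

The usual approach is a primary followed by a labeled secondary, and its flaw is that the signal reflects the detection reagent as well as the protein. That matters for this very antibody. In mouse kidney cryosections, following it with a 12 nm gold secondary labels the glomerular basement membrane very sparsely, although agrin is plainly there. For gold work I would insert unconjugated goat anti-rabbit IgG and detect that with anti-goat gold.

My secondary, however, carries a dye. Whether the gold's trouble is poor entry into the matrix or just a weaker conjugate, there is no gold conjugate anywhere in my experiment. Fluorescence readily detects agrin in this matrix with two antibodies. A third would only put more distance between agrin and the signal, which I don't want in a position profile.

So I will block, apply the rabbit primary, wash, apply the fluorescent secondary and wash again. Then I will image the sections and draw the profiles as usual.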